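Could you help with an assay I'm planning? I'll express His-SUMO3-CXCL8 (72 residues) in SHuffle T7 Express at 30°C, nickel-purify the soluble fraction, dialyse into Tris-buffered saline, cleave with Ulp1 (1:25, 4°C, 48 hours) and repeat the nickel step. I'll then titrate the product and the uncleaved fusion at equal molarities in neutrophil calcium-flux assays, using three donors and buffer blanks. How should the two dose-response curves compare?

CXCL8 activates CXCR1 and CXCR2 in two steps. Its folded core docks on the receptor, and its short N-terminal segment, carrying the Glu-Leu-Arg motif, engages the transmembrane pocket to trigger signalling. A SUMO domain attached just ahead of that motif should obstruct activation. Ulp1 cuts directly after SUMO's terminal diglycine, releasing the native N-terminus of the potent 72-residue form.

Activity also requires two disulphides, so could bacterial expression or the long cleavage leave the product inactive? That would need most of it to be misfolded or reduced. SHuffle has an oxidising cytoplasm and the isomerase DsbC, and you are taking the soluble fraction. Folded CXCL8 is very stable, and two days in cold Tris-buffered saline will not reduce it. Even if only half were correctly folded, the curve would move just twofold, which is small beside the expected effect of the tag.

The cleaved product should therefore be much more potent. Expect rapid, transient calcium rises and a sigmoidal curve with an EC50 of roughly 1 nM, give or take severalfold, levelling off by about 10–100 nM. The fusion should stay near the buffer blank over much of that range and respond only at high concentrations, if at all, with a rightward shift plausibly of a hundredfold or more. Half-log steps from 0.01 nM to 1 µM should capture the difference. Donors will vary in amplitude, but all three should give the same ranking.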